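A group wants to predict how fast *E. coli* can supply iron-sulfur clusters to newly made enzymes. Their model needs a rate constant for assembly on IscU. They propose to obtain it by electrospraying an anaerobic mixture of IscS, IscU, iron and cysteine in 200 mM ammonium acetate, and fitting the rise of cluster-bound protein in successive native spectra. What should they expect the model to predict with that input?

A quick fit would charge the buffer's effect to the proteins, and the model could then predict a spurious assembly bottleneck.

To see why, trace the signal back. Cluster present at any moment equals cluster formed minus cluster lost. Both processes occur in the spray solution, and ammonium acetate inhibits IscS-driven assembly, so expect a depressed curve. Ionization then weights each species, so its share of the signal need not equal its share in solution.

It follows that the buffer's cost must be measured without the spray. Record 456 nm anaerobically for about 25 minutes in 200 mM ammonium acetate, 200 mM ammonium formate, and 50 mM Tris with 150 mM NaCl. Match all reactant concentrations and verify pH 8.0.

Acetate is acceptable if it matches Tris/NaCl. Formate is the choice if it clearly beats acetate, although cluster decays in it. If both lag equally, exchange timed Tris/NaCl samples into acetate.

The group should use MS for species and trends, and base the model's rate on solution kinetics in a buffer that supports assembly.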